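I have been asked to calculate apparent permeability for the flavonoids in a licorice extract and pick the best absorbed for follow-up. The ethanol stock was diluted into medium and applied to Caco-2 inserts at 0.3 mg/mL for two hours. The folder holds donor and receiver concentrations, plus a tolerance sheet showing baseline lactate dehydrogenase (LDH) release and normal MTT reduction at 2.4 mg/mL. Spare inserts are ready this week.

Most people would take the clean result at eight times the dose as clearance and start calculating fluxes. But my ranking needs intact cells at 0.3 mg/mL, which nobody tested. Hydrophobic constituents may precipitate from a concentrated mixture yet damage membranes in a weaker one. I could end up ranking passage through injured cells.

I will expose the spare inserts for two hours to twofold dilutions from 2.4 to about 0.04 mg/mL, with matched ethanol, vehicle controls and fully lysed controls. LDH release is 100 × (treated − vehicle) / (lysis − vehicle). Only doses below the lowest one exceeding 10% qualify, whatever MTT says, since that signal can persist in leaking cells.

I will also read cell-free mixtures at 370 nm before and after a gentle spin, looking for a fractional loss that increases with dose. Precipitation is an unproven explanation for such reversals, so leakage decides the matter.

If 0.3 mg/mL qualifies, I can calculate permeability. Otherwise, I must repeat transport at an accepted dose, checking LDH in those same inserts.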